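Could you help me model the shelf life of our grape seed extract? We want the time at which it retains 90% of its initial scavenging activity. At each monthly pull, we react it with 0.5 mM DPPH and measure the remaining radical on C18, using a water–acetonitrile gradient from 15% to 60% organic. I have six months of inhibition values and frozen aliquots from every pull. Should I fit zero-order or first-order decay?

Check the inhibition values before fitting either. An aqueous gradient itself consumes DPPH, possibly half or more at your concentration. A fixed loss L at concentration C inflates inhibition by C/(C − L), so losing half doubles it. Because the loss can vary between sessions, dividing by month zero may not cancel it, and the variation could pass for ageing.

1. Run extract-free DPPH from 0.5 to 3 mM in 0.5 mM increments, keeping your gradient and injection volume and omitting acid.
2. Graph the ratio of radical area (517 nm) to reduced DPPH-H area (330 nm). Select a concentration beyond the bend where it plateaus, within the detector's linear range. Try 2.5 mM first, though support for that value is limited to one system.
3. Reassay the frozen aliquots there, with proportionally more extract.
4. Convert areas to concentrations before calculating inhibition, since roughly a tenth of inflation can persist. Keep the residual radical inside the calibrated range.

Then fit both decay models to the new values and compare their residuals.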